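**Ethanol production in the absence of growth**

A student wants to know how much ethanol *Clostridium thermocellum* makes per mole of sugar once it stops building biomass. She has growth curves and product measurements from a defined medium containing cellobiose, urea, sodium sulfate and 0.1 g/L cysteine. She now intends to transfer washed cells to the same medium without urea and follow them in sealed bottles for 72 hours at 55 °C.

A nutrient withheld to stop growth may also be needed for catabolism. Without nitrogen, expect fermentation to stall after about a day with roughly half the cellobiose left. One unproven explanation is that pyruvate-forming enzymes need ammonium as an activator.

The student should therefore retain urea and restrict sulfur. She omits sodium sulfate, replaces other bulk sulfates with chlorides, and lowers cysteine to 0.01 g/L, deoxygenating thoroughly. Anaerobically washed cells, started at an OD600 of 0.6 to 0.7, will double about once. The start of the plateau is time zero. A complete-medium control verifies normal growth, and a sulfur-limited control without sugar reveals products from glycogen.

She measures cellobiose, glucose, ethanol, acetate and lactate, and calculates in moles:

Fermented cellobiose = cellobiose consumed − ½ × glucose released.

Yield is product divided by this quantity. Specific rate is this quantity per liter divided by biomass concentration and time, reported by interval because it falls quickly at 55 °C.

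The recipe comes from one laboratory, so she should confirm that products keep accumulating after the first day.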